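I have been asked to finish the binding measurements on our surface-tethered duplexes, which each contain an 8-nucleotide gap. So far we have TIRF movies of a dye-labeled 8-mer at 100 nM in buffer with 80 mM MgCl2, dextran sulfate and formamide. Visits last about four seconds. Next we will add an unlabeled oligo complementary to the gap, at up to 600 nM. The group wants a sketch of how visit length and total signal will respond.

My first impulse is to draw a flat dwell line, since the competitor should only take empty gaps. But it can also cut visits markedly short at 100–600 nM, even with no designed toehold. I will sketch both dwell and signal falling. Invasion at frayed ends is plausible, though unproven.

To get the actual curve, I will run 0, 100, 200, 400 and 600 nM, with separate series for matched and single-mismatch competitors. The mismatch should suppress binding much less. Every concentration gets its own dwell fit. Where two exponentials are needed, the mean is τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), with a₁ and a₂ the component populations. Then I will try 1/τ = 1/τ₀ + kC against concentration C, fitting k myself because toehold-free rates from long duplexes could be far too slow.

I will count arrivals separately, since localizations reflect frequency times dwell. Shorter exposures will reveal missed visits, and a closing competitor-free movie will test for lost sites.

Results differ between labs, so the sketch is provisional. If my dwells stay flat, I will use pure blocking.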